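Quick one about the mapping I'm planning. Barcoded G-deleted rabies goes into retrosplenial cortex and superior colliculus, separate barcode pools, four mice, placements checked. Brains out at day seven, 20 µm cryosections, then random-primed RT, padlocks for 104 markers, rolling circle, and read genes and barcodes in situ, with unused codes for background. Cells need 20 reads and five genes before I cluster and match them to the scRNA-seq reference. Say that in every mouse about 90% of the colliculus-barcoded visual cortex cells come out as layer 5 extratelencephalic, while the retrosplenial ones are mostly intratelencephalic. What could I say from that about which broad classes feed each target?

The thing I'd weigh is whether a week of rabies changes host transcripts enough to mislabel cells. Infection does induce antiviral genes and lower some neuronal transcripts, which could blur closely related subtypes. But extratelencephalic and intratelencephalic neurons differ across many markers, and weakened expression would mostly push cells below your read threshold or make their matches less confident. It would hardly swap one whole class signature for the other. Both pools also get the same virus for the same time, so a general drift towards one class couldn't produce opposite answers for the two targets. The split also fits the anatomy, since cortical output to the colliculus comes from layer 5 extratelencephalic cells.

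With separate pools, checked placements and agreement across four mice, you could say that visual cortex feeds the superior colliculus predominantly through layer 5 extratelencephalic neurons, about 90% of the labelled cells you classified, and feeds retrosplenial cortex mainly through intratelencephalic neurons.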